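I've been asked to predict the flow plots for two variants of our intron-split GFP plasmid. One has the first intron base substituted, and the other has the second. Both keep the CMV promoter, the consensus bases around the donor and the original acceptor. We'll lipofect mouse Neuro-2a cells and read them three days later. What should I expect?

My impulse is to draw two empty gates, but that treats a minimal lesion as total removal. Damaged parts often work a little, and with enough copies a little is easily seen.

I remember that in fly larvae, a repressor meant to keep unmarked cells dark still leaves the larval optic nerve glowing. The reason is unknown, so all I can borrow is the warning that darkness needs checking.

Here the good flanks probably keep the splicing machinery engaged, and abundant plasmid probably carries cells over the gate. Empty gates would be a bad underestimate, and we might throw away correct clones as contaminated.

The size of the effect is something I have to know about this reporter: either single change leaves a substantial positive population, possibly near the parent's. That is my prediction, though brightness may differ, so I'll record intensity too. Silencing needs two hits, either both donor bases or one base and a flank. For a dark sample, I'll order the double donor mutant and run it alongside.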